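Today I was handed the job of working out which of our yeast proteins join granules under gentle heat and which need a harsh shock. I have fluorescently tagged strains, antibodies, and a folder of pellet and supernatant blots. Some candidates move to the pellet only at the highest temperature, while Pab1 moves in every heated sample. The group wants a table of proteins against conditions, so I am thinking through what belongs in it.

What would a negative entry mean? These blots show only what stayed attached through lysis. Harsh heat builds sturdy granules, but a protein recruited under gentle heat might let go in my tube. Pab1 cannot reassure me, since its retention says nothing about its neighbors. I need to secure the associations before breaking the cells.

I will divide each culture the moment stress ends, unstressed cells included, and fix an aliquot for imaging. Half gets harvested at once. The rest gets formaldehyde to 1%, about 0.7 ml of 37% stock per 25 ml, and an hour in ice water. Then I quench with 0.1 M glycine, harvest and wash.

Both halves get glass-bead lysis at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors. Staying cold, I clear for 10 minutes at 2,000 × g, save a total, and spin for 10 minutes at 10,000 × g. Pellets and supernatants need 20 minutes at 95°C in sample buffer to undo the crosslinks before blotting.

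My readout is pellet signal over supernatant signal, judged against unstressed cells handled identically. Formaldehyde could trap unrelated proteins, so I want Pyk1 soluble. Otherwise I will ease the fixation and check for intact cells. A separate culture gets 100 µg/ml cycloheximide 10 minutes before heating, which should prevent granules that need polysome disassembly.

With foci counted, I can enter "stable" for native enrichment and "probably labile" for foci with enrichment only after fixation. No protein gets "absent" from a native blot alone. Naming the granule will take colocalization at each temperature.

Support for this recovery is narrow and lability remains an inference, so I may have to tune the fixation against my images. Any activity assays must use the unfixed half.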